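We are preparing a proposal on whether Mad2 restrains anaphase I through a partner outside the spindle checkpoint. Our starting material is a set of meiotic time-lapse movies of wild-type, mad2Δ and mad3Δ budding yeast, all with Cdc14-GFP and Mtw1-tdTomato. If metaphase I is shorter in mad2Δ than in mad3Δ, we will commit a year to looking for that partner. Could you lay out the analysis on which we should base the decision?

The usual approach is to end metaphase at nucleolar Cdc14 release, but that could create the very difference you are looking for. Release follows kinetochore splitting in wild type and mad3Δ, yet often precedes it in mad2Δ and mad1Δ. Only one of your mutants would therefore be scored too early. Bulk loss of the cohesin Rec8 still accompanies anaphase I in mad2Δ, so base the decision on that.

1. Build all three genotypes with Rec8-GFP and Mtw1-tdTomato. Keep Cdc14 in separate strains or another channel.
2. Make pilot movies, and confirm in each genotype that Rec8 loss coincides with poleward separation. Choose one intensity rule for all strains.
3. Assign t0, prophase exit, to the frame in which dispersed kinetochores come back together.
4. Assign t1, metaphase I entry, to their division into two clusters.
5. Assign t2, anaphase I onset, to the first frame of steep, sustained Rec8 loss. Do not wait for the pericentromeric signal, which lasts until meiosis II.
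6. Report t1 − t0, t2 − t1 and t2 − t0. The first interval grows in mad2Δ while the second shrinks, so the total alone cannot answer your question.
7. In your current movies, plot release time minus splitting time for every cell. Keep the negative values, since dropping them removes the affected mutants.
8. If tagging Rec8 in your main strains is impractical, use the start of sustained spindle elongation. Check it against Rec8 in a companion strain, because faulty attachments might change spindle length.

Decide using t2 − t1, and expect the two deletions to shorten it similarly. That outcome would give little support to an extra brake on anaphase. A delay or reversal absent from mad3Δ may deserve its own project and should not be attributed to checkpoint loss, although the mechanism remains unknown. Bear in mind that mad3Δ has its own defect in chromosome association with the spindle.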